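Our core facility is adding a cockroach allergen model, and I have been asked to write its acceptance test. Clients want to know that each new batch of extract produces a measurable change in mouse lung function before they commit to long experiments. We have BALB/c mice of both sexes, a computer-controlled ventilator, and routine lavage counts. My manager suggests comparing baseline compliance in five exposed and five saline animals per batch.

The usual choice would be oscillometric compliance, but it could make me reject perfectly active extract. With dust mite, that value drops only about 3%, far too little to see in five mice. A partial pressure–volume loop shows about 6%. Compliance from a full-range loop after degassing drops about 35%, probably because all lungs then begin with the same air volume. That is the candidate I should build the test around.

Here is my draft procedure.

1. I will schedule testing one to three days after the final exposure. Waiting ten days could cost half the signal.
2. I will record any oscillometry and partial loops at the start, since degassing ends the animal's life.
3. Keeping anesthesia deep, I will ventilate on pure oxygen for roughly five minutes and then block the airway for another five, checking those times against our instrument's settings.
4. I will inflate gradually to 40 cmH₂O and log the delivered volume as total lung capacity (TLC).
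5. I will deflate to −10 cmH₂O. The air left is residual volume, and subtracting it from TLC gives vital capacity.
6. I will calculate C = ΔV/ΔP along the linear deflation segment, about 3–7 cmH₂O, and lock that window for all batches.
7. I will also log deflation volume at 10 cmH₂O as a percentage of TLC, and screen every run for leakage or leftover gas.

I cannot set a pass mark yet. My expectations come from mite-exposed females in a single laboratory, so cockroach extract needs a pilot in each sex. If it behaves similarly, TLC should fall by about a quarter and C should decline as eosinophils rise. The pilot's deficit Δ and standard deviation will tell me whether five is enough, through n ≈ 16(SD/Δ)².

Our certificate will name the maneuver. It will make no claim about remodeling or hyperresponsiveness, since airspace fluid alone could lower C.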